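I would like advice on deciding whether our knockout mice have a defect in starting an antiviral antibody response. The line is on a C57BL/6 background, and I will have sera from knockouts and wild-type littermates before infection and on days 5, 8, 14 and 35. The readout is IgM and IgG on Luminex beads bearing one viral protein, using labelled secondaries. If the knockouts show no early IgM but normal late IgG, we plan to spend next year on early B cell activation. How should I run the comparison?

Most people would thaw the sera, run a dilution series, and trust any sample that stayed negative throughout. That could send you after the wrong phenotype. Unheated mouse serum reads roughly two- to tenfold low at 1:20 in these assays. Dilution restores abundant IgG, but weak IgM stays undetectable from 1:20 to 1:160, and early IgG fades further. Strong samples are suppressed too, yet remain positive. A knockout with a modestly smaller response could therefore seem to have no early IgM and normal late IgG, the very pattern you are looking for. Heated serum at 1:20 reveals weak IgM that the unheated series misses.

You may wonder why. Active complement suppresses the signal, and heat inactivates it. That much is established. Heat may also make epitopes more accessible, which could account for some of the gain, but that is only a possibility. Your protocol is the same whichever share each contributes.

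1. Heat aliquots from both genotypes and all time points once, at 56°C for 30 minutes. Include the pre-infection sera, which are your negatives.
2. Dilute them all to 1:20.
3. Before the main run, check your own assay, as results differ between labs. Put day 5 sera and negatives from both genotypes on one plate, heated at 1:20 and unheated at your usual dilution. If the heated day 5 sera separate more clearly from identically treated negatives, the usual preparation is costing you sensitivity.
4. Assay the full heated set for both isotypes, with knockouts and littermates sharing plates.
5. Set the IgM cutoff and the IgG cutoff separately from the heated, 1:20 negatives. Heating pushes cutoffs up, so unheated values could give you false positives.
6. Compare the genotypes on signal size and first positive day, so that you can tell a smaller response from a later one.

Commit next year to early B cell activation if the early deficit is still there in heated serum read against heated negatives.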